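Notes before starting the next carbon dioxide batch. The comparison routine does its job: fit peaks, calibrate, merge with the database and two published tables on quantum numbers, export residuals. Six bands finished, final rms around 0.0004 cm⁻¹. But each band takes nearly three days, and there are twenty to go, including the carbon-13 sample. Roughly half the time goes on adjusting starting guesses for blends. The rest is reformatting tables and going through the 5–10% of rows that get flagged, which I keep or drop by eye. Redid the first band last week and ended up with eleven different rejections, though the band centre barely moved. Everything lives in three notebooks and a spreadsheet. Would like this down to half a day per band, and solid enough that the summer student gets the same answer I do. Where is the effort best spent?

My effort is best spent automating the blend guesses, with fixed rejection rules next. The first saves the most time, and the second makes the answer reproducible. The stable band centre suggests the finished results are sound.

1. I'll seed fits from database positions and intensities, including hot bands and minor isotopologues. Within blends, I'll fix Doppler widths and the instrument function, share the pressure width and hold weak components fixed. Where carbon-13 coverage is thin, I'll predict blends from constants fitted to isolated lines.
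2. Rejection rules can start at signal-to-noise below 20, transmission below 10%, separation under half a linewidth or failed convergence. I'll tune them on the finished bands, inspect the eleven disputed rows, then freeze them. Disagreement with a reference only triggers review, since cutting on it flatters the rms. Overrides go in a file with reasons.
3. Each published table gets converted once, keyed on isotopologue, both vibrational states, branch, J and e/f, with duplicates and unmatched rows reported. If any rows miss by a rotational spacing or more, I'll rematch them by lower state, wavenumber and intensity and correct any wrong P/Q/R labels, since a mislabelled reference line joins to the wrong peak even when its position is right.
4. The notebooks and spreadsheet become one version-controlled script with a settings file per band.

I'll allow about a week, against fifty days potentially saved. Before starting the batch, the script must reproduce the six band centres within uncertainty, and the student must independently get my line selection on one band. If blends still eat hours, I'll omit them wherever isolated lines cover the J range.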